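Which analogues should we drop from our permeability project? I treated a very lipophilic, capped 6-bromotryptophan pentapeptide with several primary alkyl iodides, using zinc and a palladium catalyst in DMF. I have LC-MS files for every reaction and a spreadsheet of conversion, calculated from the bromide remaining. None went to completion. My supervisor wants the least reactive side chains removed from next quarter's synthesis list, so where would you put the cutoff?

I would not drop any yet. Your ranking may mostly reflect how badly the peptide dissolves in DMF. Poorly dissolved bromotryptophan peptides tend to stall and shed bromine, and your conversion figure counts that loss as success.

Reopen the files and integrate three peaks at 220 nm: alkylated product, remaining bromide, and debrominated peptide, which is 78 Da below the bromine-79 starting mass. Then check whether the peptide alone dissolves in DMF at the concentration you used.

If it does not, rerun the series in anhydrous, argon-degassed DMF/DMSO, three volumes to two. This matters more than heating or additional reagents. Avoid going all the way to DMSO, which dissolves the peptide but generally gives less product than a DMF-rich blend. Support for any exact ratio is slim, so check 3:1 with one iodide too.

Hold every vial at 4.4 equivalents of activated zinc, four of iodide and 10 mol% Pd(amphos)2Cl2, stirring under argon at 40 °C for 24–48 hours. Rank by product fraction, with 80–90% marking a good reaction, and make your cuts from that.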